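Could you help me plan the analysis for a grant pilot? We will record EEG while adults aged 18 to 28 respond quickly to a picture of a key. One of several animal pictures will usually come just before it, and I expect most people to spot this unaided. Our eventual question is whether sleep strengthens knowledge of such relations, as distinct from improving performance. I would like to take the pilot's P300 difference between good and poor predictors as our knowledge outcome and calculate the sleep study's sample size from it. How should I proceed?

Use the pilot to test whether that P300 difference is separable from response speed before you size a study around it. In young adults who know the rule, it can escape detection among equally fast trials, while a similar difference shows up between fast and slow trials with the good predictor. It probably follows use of the cue, so you could end up powering a study of performance. Findings are mixed across labs, which is why your own pilot should decide.

1. Add an open question about what predicted the key. Analyse late trials from those who describe the relation, and don't accept a correct forced-choice guess as a substitute.

2. Extract parieto-occipital amplitude 300–600 ms after the animal appears. Commit to a single test, since changing to a strict whole-scalp one midway can bury a real remainder.

3. For each participant, pair good- and poor-predictor trials with response times less than 5 ms apart, and contrast the amplitudes. Rerun at 10 and 15 ms. Never pair across people.

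4. Again within participants, contrast the fastest and slowest thirds of good-predictor trials.

5. Sample unmatched trials of both kinds, in the same numbers and from the same people as the matched sets. Compare the two effects with confidence intervals. Budget trials generously for this, because if the unmatched samples lose the effect as well, a matched null cannot guide your grant.

Then choose the outcome. If the difference survives matching, you can keep it as a group measure of cue information beyond speed, alongside the reports, and use its variability in your calculation. If it holds in the unmatched samples, clearly shrinks with matching, and fast trials show the larger P300, list it as a secondary, performance-related outcome. In that case, power the sleep study on the smallest worthwhile change in your separate knowledge measure.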